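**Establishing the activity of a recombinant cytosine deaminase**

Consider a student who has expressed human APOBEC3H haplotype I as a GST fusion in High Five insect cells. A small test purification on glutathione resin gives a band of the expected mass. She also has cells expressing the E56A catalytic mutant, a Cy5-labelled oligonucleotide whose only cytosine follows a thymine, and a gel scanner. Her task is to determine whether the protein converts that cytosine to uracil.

Purification ordinarily ends with elution, but here it should end at the last wash. This fusion can be plainly active while attached to glutathione resin and show no detectable activity once released. An inactive eluate is therefore no evidence that the cells made an inactive enzyme. The mechanism is unknown, and neither speed nor RNase is an assured remedy. Since the bound protein also deteriorates at 4°C, capture and assay belong in one session.

The following conditions are starting points. Bind cleared lysate to the resin, wash with cold PBS containing 250 mM NaCl and 1% Triton X-100, and wash again without detergent. Prepare a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. At once, transfer 18 µL portions with a wide-bore tip, remixing between transfers. Add 2 µL of 1 µM oligonucleotide, giving 100 nM, and keep the beads suspended at 37°C for two hours.

Pellet the resin and treat the supernatant with uracil DNA glycosylase, followed by alkali to break the strand where uracil was removed. Resolve the fragments on a denaturing gel. After background subtraction, the fraction deaminated is product/(product + remaining substrate).

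Product should be absent with E56A beads and when glycosylase is omitted. A uracil-containing oligonucleotide incubated with beads confirms that DNA is recovered and cleaved. A faint signal calls for more or fresher beads, together with a parallel reaction containing RNase A, since RNA can inhibit APOBEC3H.

This procedure demonstrates activity and approximate substrate preferences, although it is poorly suited to kinetic constants. The loss on elution is an unquantified observation about one construct. To check it, assay equal amounts of bound and eluted protein from a single batch. Product confined to the bead reaction implicates elution.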